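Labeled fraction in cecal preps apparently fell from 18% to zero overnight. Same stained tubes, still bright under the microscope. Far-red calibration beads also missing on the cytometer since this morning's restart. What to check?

Your best bet is that the red laser, or its timing, didn't come back properly after the restart. Missing beads and cells that are still bright point to the cytometer, so keep the tubes dark at 4 °C and don't restain.

Run the beads ungated, triggering on scatter, and check these in order:

1. Confirm that the red laser is enabled, warmed up and reporting normal power. If it isn't, shut down fully, restart and allow 20 to 30 minutes.
2. Compare the configuration with yesterday's, including detector voltage, thresholds and compensation. A restart can load defaults.
3. Check the laser delay by running instrument QC. Air or unstable sheath pressure shifts the timing, so check the tank seal, bleed the sheath filter and prime first. If widening the window extension restores signal, timing is the problem.
4. Check that the far-red filter is correct and seated, usually around 660/20 or 670/30.

If every red-laser channel is blank, suspect the laser or delay. If only one is, suspect its voltage, filter or detector. If beads are missing from scatter too, look for a clog or wrong threshold.

Once the beads return to their usual position, rerun a tube that gave 18%. If they don't return, send the QC report to the facility or engineer and use another cytometer. Fixed, stained cells generally keep for several days.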